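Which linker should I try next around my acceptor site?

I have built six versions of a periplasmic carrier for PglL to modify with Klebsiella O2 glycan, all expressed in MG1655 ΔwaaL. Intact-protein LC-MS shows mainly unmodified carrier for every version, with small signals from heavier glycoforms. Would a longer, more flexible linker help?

Check the strain they share before recloning. MG1655 produces no O-antigen, but its remaining O-antigen genes can sharply limit PglL glycosylation with O2, even without waaL. Other systems do fine with them, so measure first. Glycoforms ionise unequally, so use an unsaturated carrier blot, subtract background, and calculate ladder/(ladder + unmodified band). If that is low, delete wbbH through wbbL, leaving wecA intact. Few carriers have been tested, so express one construct identically in both strains and compare that fraction and purified conjugate sugar per litre. Then revisit your linkers.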